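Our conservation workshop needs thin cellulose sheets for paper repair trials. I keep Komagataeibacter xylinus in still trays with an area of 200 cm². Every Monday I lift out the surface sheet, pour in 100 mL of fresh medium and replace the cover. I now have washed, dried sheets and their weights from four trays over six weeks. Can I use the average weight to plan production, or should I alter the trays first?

A hasty diagnosis would fault your trays for being fed from above without support. That concern applies when medium submerges a pellicle left floating in the vessel, so that new, unbonded sheets form over it. Growing one thick slab then calls for mesh with openings near 1 mm, fixed at the original surface. You remove each sheet before pouring, so nothing is there to be submerged. Keep the trays and use the average.

First, confirm that the sheets were dried to constant weight. Plot weight against week for each tray, since reused cultures can drift. If the weights are steady, calculate each tray's weekly mean, then average those four means and report their spread. Successive sheets from one tray are not independent replicates. If the weights drift, base your forecast on the recent harvests and consider restarting the cultures.

Divide your weekly requirement in grams by the mean weekly output per tray, and round up to get the number of trays. Add a spare to cover torn or contaminated sheets.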